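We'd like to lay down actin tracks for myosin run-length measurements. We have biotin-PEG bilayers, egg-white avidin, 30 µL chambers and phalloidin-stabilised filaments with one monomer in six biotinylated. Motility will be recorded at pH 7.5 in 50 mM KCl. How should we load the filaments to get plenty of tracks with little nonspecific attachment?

Unwanted sticking is commonly fought by flooding a system with an additive. At that abundance, though, it can upset useful interactions too. In photocatalysis, concentrated ascorbate meant just to donate electrons can break up the active dye particles, probably by replacing the ions holding them together.

Your tempting additive is KCl. Avidin is positive and actin negative, and salt probably removes the pull that delivers filaments to the binding pockets. At 1 M you would have hardly any tracks.

Choose salt to help that approach: 50 mM KCl for avidin, although acidic native streptavidin would need 0.5–1 M. Add 10–100 nM actin with a cut tip, wait ten minutes, and repeat as needed. Rinse with 150–300 µL at the same salt. Judge specificity in a separate chamber with biotin-blocked avidin, moving to neutravidin if that holds many filaments.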